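A draft bacterial genome can be nearly full length and still lack half its transfer RNA genes. These cluster in repeats longer than a short read, which break the assembly and drop out whole at any sequencing depth.

In bacteria with extreme GC content, assemblies begun from short reads can omit entire gene clusters despite deep coverage, possibly through library bias or collapsed repeats. Assembling long reads independently can bring the missing clusters to light.

In each case, plentiful data conceal a selective loss.

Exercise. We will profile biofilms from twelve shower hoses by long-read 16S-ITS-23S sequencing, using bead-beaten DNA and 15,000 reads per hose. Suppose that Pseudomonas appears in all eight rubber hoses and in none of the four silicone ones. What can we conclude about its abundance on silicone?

Solution. The inference rests on something missing from a processed mixture, and members that a process recovers badly look absent even when common. Pseudomonas corresponds to the lost genes, and read count to coverage. The usual 95% ceiling, 3/15,000 or 0.02%, could falsely credit silicone with excluding it.

These profiles can miss a genus that makes up a tenth of the community while detecting it in other samples. The cause is unknown, and longer reads are no remedy here, since yours already span the whole amplicon. Neither depth nor the rubber positives supports a ceiling.

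Reports are mixed, so test the silicone extracts by genus-specific and total bacterial qPCR, with positives and blanks. If they are negative, quote that assay's validated limit as a share of 16S copies. Until then, write "not detected", with no percentage.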